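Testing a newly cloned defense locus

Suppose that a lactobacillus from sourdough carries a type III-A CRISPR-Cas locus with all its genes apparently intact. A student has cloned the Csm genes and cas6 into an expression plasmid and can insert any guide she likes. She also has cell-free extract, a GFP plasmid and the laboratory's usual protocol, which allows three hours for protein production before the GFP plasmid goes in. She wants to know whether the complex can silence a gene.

She should add all plasmids together and start reading immediately. Although pre-expression strengthens repression by type I-E Cascade, it can erase Csm repression and make a working complex look dead. She should also include several guides complementary to the early GFP transcript, since an active complex may show nothing at a late site. After 16 hours at 29°C, she calculates (targeting − blank)/(nontargeting − blank), using mix alone as the blank. Values reproducibly below one indicate repression. These defaults rest on limited evidence, which she can check by comparing schedules once a guide works.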